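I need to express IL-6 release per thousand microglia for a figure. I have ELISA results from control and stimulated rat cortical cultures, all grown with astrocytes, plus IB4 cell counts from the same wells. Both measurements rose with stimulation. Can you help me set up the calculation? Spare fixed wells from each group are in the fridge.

Replace the denominator first. IB4 can miss ramified microglia among astrocytes, which would inflate your control ratio and could hide the response. Stain the spare wells for Iba1 and nuclei, count microglia of every shape in random fields, and scale to the well area. Then calculate 1,000 × IL-6 concentration × medium volume ÷ Iba1 total, remembering that astrocytes can also contribute IL-6. The size of the lectin shortfall is not established, so co-stain controls to see yours. Keep IB4 for describing the round subset.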